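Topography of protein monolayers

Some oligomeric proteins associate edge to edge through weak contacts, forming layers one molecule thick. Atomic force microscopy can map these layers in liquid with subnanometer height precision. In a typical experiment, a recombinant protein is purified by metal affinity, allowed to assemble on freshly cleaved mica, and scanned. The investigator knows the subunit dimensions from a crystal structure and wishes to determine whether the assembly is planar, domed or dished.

The customary preparation removes the affinity tag and, if adsorption then fails, compensates with magnesium and more protein. Its weakness is that direct adhesion can flatten the layer, giving an orderly image of the wrong shape.

When shape is the question, retain the short histidine tag and its linker. These appear to form a pliable connection to the negative mica, allowing the layer to curve above it. Because histidine carries little charge above pH 7, begin at pH 6.5 in buffer free of divalent ions. Use about 50–100 ng and wait tens of minutes for islands. Should binding fail, reduce the pH by half a unit before considering magnesium.

Exposed mica provides the height reference, and a tethered layer should somewhat exceed its crystallographic thickness. Quantify bending in individual cross-sections as arctan(rim rise / horizontal distance).

This practice rests on microcompartment shell proteins alone, so test whether curvature persists with a different tether. It does not establish shape in cells, and direct adsorption remains suitable for studying lattice packing alone.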